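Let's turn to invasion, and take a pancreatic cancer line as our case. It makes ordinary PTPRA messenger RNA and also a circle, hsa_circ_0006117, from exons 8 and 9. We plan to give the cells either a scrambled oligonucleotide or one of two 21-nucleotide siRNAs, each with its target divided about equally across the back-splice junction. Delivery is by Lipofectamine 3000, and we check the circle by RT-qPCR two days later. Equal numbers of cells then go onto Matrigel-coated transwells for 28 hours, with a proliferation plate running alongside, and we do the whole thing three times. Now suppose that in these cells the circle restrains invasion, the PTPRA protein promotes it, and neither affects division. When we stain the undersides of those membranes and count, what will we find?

We will find more cells on the undersides of the membranes with either siRNA than with the scrambled control, while the proliferation plates look alike. RT-qPCR should show that the circle has fallen, and the siRNA that depletes it further will probably give the larger rise in invasion.

The reason lies in the junction. Back-splicing joins the end of exon 9 to the start of exon 8, making a sequence that the ordinary messenger RNA lacks. We might wonder whether the siRNAs would also destroy that message, since it contains both exons. But each can pair with only about ten or eleven consecutive bases of it at either site, and efficient cleavage by Argonaute needs pairing through the seed and well past the middle of the guide. A seed match alone could give some microRNA-like repression, but that is usually weak within a coding region. PTPRA protein should therefore stay near its normal level. Besides, losing it would reduce invasion in these cells, so it could not produce the increase.

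The timing suits us too, because siRNA knockdown usually lasts several days and our assay runs from about 48 to 76 hours after transfection. We seeded equal numbers and division is unchanged, so the extra stained cells reflect greater invasion. We have removed a restraint, and more cells cross the Matrigel.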